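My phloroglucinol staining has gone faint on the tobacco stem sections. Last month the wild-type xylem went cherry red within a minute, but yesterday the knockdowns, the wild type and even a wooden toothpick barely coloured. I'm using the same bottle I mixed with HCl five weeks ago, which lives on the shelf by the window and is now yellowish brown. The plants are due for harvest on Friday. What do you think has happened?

Your stain has almost certainly gone off. Phloroglucinol deteriorates once mixed with HCl, especially in light and warmth, and the browning is typical. A toothpick is rich in lignin, so its failure to stain puts the fault with the reagent, and yesterday's results tell you nothing about the knockdowns.

Put the old bottle into acid waste and make a fresh batch today:

- Dissolve 0.3 g phloroglucinol in 10 ml absolute ethanol.
- In the fume hood, mix two volumes of this with one volume of concentrated HCl (about 37%), making only enough for the day.
- Try a drop on a toothpick, then on a wild-type section. Both should turn cherry red within a minute or two.

If the toothpick stays pale with the new mix, check the ingredients in this order:

- The HCl may be a diluted stock or may have weakened in a poorly sealed bottle. The reaction needs strong acid, so try an unopened bottle.
- Less likely, the powder has deteriorated. It should be white to cream, so borrow some if yours is brown or new acid doesn't help.

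There should be no need to move Friday's harvest. Cut fresh sections from the same internode of each plant at the same thickness, and include wild type in every batch. Stain for a fixed time, such as two minutes, and photograph within about ten minutes at identical exposure, because fading can make a late picture look like reduced lignin.

Keep spare stem pieces in 70% ethanol, so you can section and stain them later if the reagent isn't ready. Compare those only with wild type stored the same way. Lignin autofluorescence under UV on unstained sections also makes a useful backup.

From now on, keep the ethanol stock without acid in a tightly capped amber or foil-wrapped bottle, away from the window, and replace it about monthly or when it discolours.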